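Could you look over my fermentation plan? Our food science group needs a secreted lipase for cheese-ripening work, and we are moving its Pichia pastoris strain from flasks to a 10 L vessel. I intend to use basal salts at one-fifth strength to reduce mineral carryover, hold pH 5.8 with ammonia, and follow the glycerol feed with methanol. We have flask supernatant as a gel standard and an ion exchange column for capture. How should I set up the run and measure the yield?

Make one change above all: put about 5 g/L ammonium chloride in the medium before you inoculate. Without it, proteolysis in this dilute medium can begin abruptly and destroy all the secreted product. A daily sample may warn you only after the lipase is gone.

Ammonia control looks sufficient, but it responds to acidity and does not guarantee a nitrogen reserve. That reserve forms when you first neutralize the phosphoric acid. At pH 5.5 to 6, in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Your dilution lowers it from roughly 350 to 70 mM.

1. For each liter, combine 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH with your normal glycerol and trace salts.
2. Add 5 to 6 g ammonium chloride per liter, gaining about 100 mM ammonium, and then set the pH with ammonia.
3. Expect around 12 mS/cm more starting conductivity, and dilute or diafilter before your column. Lower the dose only if a comparison run gives intact lipase.
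4. From the glycerol feed onward, assay ammonium and freeze supernatant every few hours. Add more ammonium early if it is heading toward depletion.
5. Run those samples on reducing gels, because disulfides can hold cut chains together. A band that rises and then disappears means degradation.
6. Harvest when intact lipase peaks. If it breaks down despite plentiful ammonium, try a shorter induction and less biomass.

This advice rests on limited experience with a few related, protease-sensitive proteins, and starvation-induced protease release is an unproven explanation. The dose is a starting point suited to slow methanol users at around 55 g/L dry weight, induced for under a day. Denser, faster or longer cultures may need more, along with extra phosphate, potassium and magnesium.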